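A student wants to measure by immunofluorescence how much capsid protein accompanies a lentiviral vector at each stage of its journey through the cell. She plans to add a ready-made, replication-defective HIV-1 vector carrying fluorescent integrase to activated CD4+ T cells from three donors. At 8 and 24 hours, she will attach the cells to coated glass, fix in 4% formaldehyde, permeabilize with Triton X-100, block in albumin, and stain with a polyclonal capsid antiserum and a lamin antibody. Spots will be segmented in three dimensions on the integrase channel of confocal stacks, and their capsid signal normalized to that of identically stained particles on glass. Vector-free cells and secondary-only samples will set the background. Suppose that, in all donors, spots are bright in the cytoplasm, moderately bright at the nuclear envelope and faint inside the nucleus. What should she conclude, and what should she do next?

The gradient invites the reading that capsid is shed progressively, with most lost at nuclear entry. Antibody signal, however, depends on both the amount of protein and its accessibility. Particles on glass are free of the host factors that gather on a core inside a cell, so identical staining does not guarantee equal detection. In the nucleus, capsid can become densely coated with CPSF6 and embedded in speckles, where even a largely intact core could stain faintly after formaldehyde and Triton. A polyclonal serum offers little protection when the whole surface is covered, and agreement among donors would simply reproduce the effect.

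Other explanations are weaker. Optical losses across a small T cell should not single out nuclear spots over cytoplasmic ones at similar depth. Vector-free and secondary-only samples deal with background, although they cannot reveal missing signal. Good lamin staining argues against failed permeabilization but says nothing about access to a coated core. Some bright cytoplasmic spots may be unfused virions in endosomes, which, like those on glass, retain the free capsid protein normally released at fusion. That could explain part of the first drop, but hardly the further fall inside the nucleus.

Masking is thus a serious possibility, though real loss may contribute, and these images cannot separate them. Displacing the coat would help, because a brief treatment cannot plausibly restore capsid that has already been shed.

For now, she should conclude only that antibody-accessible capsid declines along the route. Would removing that coat be enough to admit antibodies in these particular cells? If it were not, a failed unmasking would look exactly like loss. Logic cannot supply the answer, which comes from a small body of experimental evidence in T cells: efficient nuclear staining needs both PF74, to displace CPSF6 in live cells, and methanol extraction after fixation. Why methanol is also needed is unknown, and Triton cannot be assumed to replace it.

She should draw no conclusion about uncoating yet. At 22 hours she should add 15 µM PF74 or DMSO, keep it present during attachment, and fix at 24 hours. She should then stain each sample with and without ten minutes in ice-cold methanol, checking that integrase spot counts hold up after both treatments.

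Brightening with the combination would indicate that capsid protein was present but hidden. Because PF74 can open and move cores, she should judge their location from drug-free samples and make no claim about integrity from brightness.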